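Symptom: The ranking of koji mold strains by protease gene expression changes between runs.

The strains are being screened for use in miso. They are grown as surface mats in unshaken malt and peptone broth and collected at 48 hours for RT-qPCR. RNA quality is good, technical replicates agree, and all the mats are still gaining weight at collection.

Check whether the cultures had different amounts of nitrogen left. Mats can gain weight after exhausting free amino acids, and inoculum vigor shifts when that happens.

Filter each dish's broth, precipitate protein, and measure free amino acids and ammonium on an analyzer. Calculate the fraction remaining as spent concentration divided by uninoculated concentration. Compare strains at similar amino acid fractions, provisionally half or more. Find that stage with a time course for each strain, starting with very small mats. If another nutrient runs out first in this medium, track that one.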